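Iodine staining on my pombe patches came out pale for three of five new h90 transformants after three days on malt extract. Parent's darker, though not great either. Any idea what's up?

My best bet is that the plates or temperature are limiting sporulation, since the parent should be nearly black. The three pale clones may also have come from poorly switching cells in your stock. I'd consider the causes in this order:

1. The conditions are marginal. Mating drops off above 30 °C, and thick patches often stain unevenly. Put freshly grown cells in thin patches on new malt extract at 25 °C for three or four days, with any required supplements. Stain with fresh crystals in the hood for a few minutes and score immediately, as the colour fades.

2. The parent is a mixture. h90 throws off heterothallic and poorly switching variants, and transformation clones them out. Streak the parent and all five transformants for single colonies on malt extract. If the parent gives both dark and pale or mottled colonies, keep a uniformly dark one. Replica plate before staining, because iodine kills the cells.

3. The construct or marker affects mating. This is likelier if the parent stains uniformly dark while those three stay pale. Check all five by PCR, including both junctions for an integration, since the pale ones could be the correct clones.

The quickest check is to put a little of each patch under the microscope today. Plenty of four-spored asci points to the staining, few zygotes to poor mating or switching, and zygotes without spores to a meiosis or sporulation defect.

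If a clone stays pale, mix it separately with h+ and h- testers on SPAS or malt extract. Good sporulation with only one suggests it has become heterothallic, while failure with both suggests sterility.

If the two darker transformants are correct, carry on with those. Otherwise, retransform a purified dark parent, and only call the paleness a phenotype if it recurs in independent clones or follows the marker through a cross.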